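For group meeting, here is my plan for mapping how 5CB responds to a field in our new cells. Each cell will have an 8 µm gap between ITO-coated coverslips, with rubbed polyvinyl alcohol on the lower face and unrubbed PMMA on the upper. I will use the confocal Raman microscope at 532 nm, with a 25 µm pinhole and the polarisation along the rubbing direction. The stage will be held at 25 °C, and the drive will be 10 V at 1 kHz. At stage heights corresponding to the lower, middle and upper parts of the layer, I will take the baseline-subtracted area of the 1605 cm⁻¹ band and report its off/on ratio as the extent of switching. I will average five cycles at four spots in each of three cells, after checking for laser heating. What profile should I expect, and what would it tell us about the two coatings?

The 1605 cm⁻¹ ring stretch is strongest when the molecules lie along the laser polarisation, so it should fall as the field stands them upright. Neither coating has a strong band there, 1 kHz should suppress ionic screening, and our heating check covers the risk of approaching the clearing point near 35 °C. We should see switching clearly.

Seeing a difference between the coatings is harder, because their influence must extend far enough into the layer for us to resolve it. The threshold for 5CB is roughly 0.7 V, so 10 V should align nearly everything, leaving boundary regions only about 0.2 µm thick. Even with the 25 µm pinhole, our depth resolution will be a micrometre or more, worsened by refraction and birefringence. Are those optical effects the same with the field off and on? They cannot be assumed so, because standing the molecules up changes the index seen by our polarisation from about 1.7 to 1.5. The focus then moves and changes shape at fixed stage height, by an amount that depends on how much liquid crystal the light crosses. Raw ratios could therefore vary with depth even if every layer switches equally.

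We need a reference that shares the sampled volume but ignores orientation. We will rotate the polarisation on a uniformly aligned, untwisted cell and look for a 5CB band that stays constant. We will then divide the 1605 cm⁻¹ area by that band in every spectrum before taking off/on ratios.

We expect a fairly flat corrected profile at 10 V. A gradient that disappears on correction was optical, and only one surviving beyond the noise suggests different reorientation near the coatings. Flatness cannot exclude thin anchored layers, and without a suitable reference we cannot rank the coatings.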